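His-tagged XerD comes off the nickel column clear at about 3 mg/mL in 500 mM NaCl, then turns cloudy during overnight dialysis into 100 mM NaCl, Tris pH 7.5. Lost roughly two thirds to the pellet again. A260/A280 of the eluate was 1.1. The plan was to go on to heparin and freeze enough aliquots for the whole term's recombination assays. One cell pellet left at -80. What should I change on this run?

Drop the dialysis into 100 mM NaCl and remove the nucleic acid earlier. Tyrosine recombinases are often poorly soluble in low salt, and your ratio of 1.1 (clean protein is about 0.6) indicates bound nucleic acid, which can add to the aggregation as the salt falls.

For the last pellet, I'd do this:

- Lyse in Tris pH 7.5 to 8 with 1 M NaCl, 10% glycerol, 20 mM imidazole and 0.5 mM TCEP. Sonicate well and spin hard. Benzonase and DNase I do little at this salt concentration.
- Wash the nickel column with about 20 volumes of that buffer, until A260 is flat. Elute in 500 mM NaCl with glycerol, aiming for a ratio below 0.7.
- Add 1 mM EDTA to the eluate to catch leached nickel, and keep the protein near 1 mg/mL.
- Dilute 50 µL samples to 400, 300 and 200 mM NaCl. Leave them on ice for 30 minutes, spin, and check the supernatants by Bradford, since nucleic acid inflates A280.
- Run the heparin the same day. Dilute small batches just before loading, probably to about 300 mM if that stayed soluble, and elute with a gradient to 1 M. Check binding with a little first, and keep the flow-through.
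- Freeze the peak in its elution salt with 20% glycerol, as single-use aliquots at -80 °C. A 1 mg/mL stock is nearly 30 µM, so the assay dilution should take care of the salt.

If the ratio stays high after nickel, carry on, because heparin often removes the remainder. If the protein clouds at every salt concentration that allows binding, use gel filtration in 0.5 to 1 M NaCl instead.

Freeze a quarter of the nickel eluate with glycerol as insurance, since it may be good enough for assays. Any supernatant left from the last dialysis is also worth testing for activity, and would let you rehearse the heparin step before thawing the pellet.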